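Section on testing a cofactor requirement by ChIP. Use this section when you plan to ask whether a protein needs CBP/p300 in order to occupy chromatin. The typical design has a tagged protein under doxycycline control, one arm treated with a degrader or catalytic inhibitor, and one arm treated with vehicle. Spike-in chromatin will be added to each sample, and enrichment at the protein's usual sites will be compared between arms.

Measure the induced protein in both arms first, and equalise it before comparing occupancy. Identical induction can yield different amounts. In 4D6 thymic epithelial cells, inducible Gal4DBD-CTT, which carries the CBP/p300-binding tail of Aire, goes up slightly after 24 hours of either dCBP-1 or A-485, even while its reporter activity goes down. The cause is unresolved. For other cells, promoters or proteins, assume neither a rise nor a constant level.

1. Fix the induction and drug timings, since a check applies only to its own schedule. Aire in 4D6 cells is unchanged by 4 hours of either drug within an 8-hour induction, but may rise when dCBP-1 covers the last 4 hours of 24.
2. Treat triplicate cultures of each arm at equal doxycycline. Replication lets you distinguish a small shift from blot noise.
3. Run quantitative immunoblots on whole-cell SDS lysates and nuclear fractions. Nuclear material shows the pool available to bind, while total lysate shows whether a difference is real or reflects extraction or localisation.
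4. Verify drug action in these samples, by CBP/p300 loss for a degrader or reduced H3K27ac for an inhibitor. A failed treatment would also give matching arms.
5. Retain equal doses if the levels match, because an unnecessary adjustment would create an imbalance.
6. If levels truly differ, titrate doxycycline in the drug arm and blot again. For a 24-hour Aire-FLAG induction in 4D6 cells, begin with 0.55 μg/ml plus 0.25 μM dCBP-1 for the final 4 hours, against 1 μg/ml plus DMSO. Work out fresh doses for other systems.
7. Keep the spike-in for technical variation, but do not rely on it for abundance, which it does not correct. Extra protein might compensate for weaker binding, though this has not been demonstrated.
8. Treat unchanged signal as evidence that CBP/p300 is dispensable only when the arms are matched. If drug-arm abundance is higher or unmeasured, return to step 2.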